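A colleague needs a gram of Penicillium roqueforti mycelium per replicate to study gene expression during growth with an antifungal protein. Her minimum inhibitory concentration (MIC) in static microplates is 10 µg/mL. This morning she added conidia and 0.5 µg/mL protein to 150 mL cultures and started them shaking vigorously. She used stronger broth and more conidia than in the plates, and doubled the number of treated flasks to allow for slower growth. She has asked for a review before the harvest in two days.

Taking a twentieth of the MIC and adding spare flasks assumes that potency carries over between formats, and it may not. In strongly shaken cultures dosed at inoculation, roughly MIC/60 can stop growth altogether, and half that dose can leave only a twentieth of the normal biomass. She cannot rely on stronger broth or extra conidia for protection, and doubling empty flasks gains nothing. This behavior is documented for just one protein and fungus, so she should check her own pair.

I recommend a pilot with her exact flasks, volume, shaking, broth, inoculum and harvest time. It should include an untreated control and twofold dilutions from MIC/16 to about MIC/1,000, or roughly 0.6 to 0.01 µg/mL, extended until it brackets partial growth. She should weigh the harvests and choose a reproducibly inhibitory dose that leaves enough material. One gram divided by the treated yield per flask, rounded up, gives her flasks per replicate.

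Briefly treating established mycelium would also supply material, but it would suit only a question about the acute response.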